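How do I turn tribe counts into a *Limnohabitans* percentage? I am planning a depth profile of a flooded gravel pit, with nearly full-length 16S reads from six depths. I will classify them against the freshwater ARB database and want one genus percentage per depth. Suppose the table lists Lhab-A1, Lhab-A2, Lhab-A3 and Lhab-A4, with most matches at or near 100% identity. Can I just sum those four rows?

No. Accept Lhab-A1 and Lhab-A3 as *Limnohabitans*, but by default report the other two as Comamonadaceae with their tribe labels.

Lhab-A2 contains two separate lineages. LimD falls within *Limnohabitans*, whereas GKS16 is related to *Polaromonas*. A 100% match passes on a label that both share, so summing the rows would count any GKS16 in your pit as *Limnohabitans*. This is known for one database version and isn't established for later releases, so note which you use. Lhab-A4 stays out because its membership is unresolved even after realignment.

Since you need the genus, here is a workable way to sort Lhab-A2:

1. Collect the tribe's references and add named members of *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. A tree cannot show affinity to a genus you left out.
2. Include clones FukuN55 and PIB-25 to mark LimD, which is defined only by environmental sequences. Include clones GKS16 and JEG.e1 to mark GKS16.
3. Realign all of these together with your reads, for example in MAFFT, instead of relying on ARB's built-in aligner. Don't skip this, because bootstrapping or changing tree algorithms does not test the alignment underneath.
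4. As a check, build one bootstrapped tree from the new alignment and see which lineage each read joins. If support is weak, leave the read undecided.
5. Look for corroboration at the R-BT065 and Rho-BAL47 probe sites, if your reads cover them. LimD has both targets and GKS16 has neither. A missing R-BT065 target alone does not rule out *Limnohabitans*, since its LimA lineage lacks that target too.

At each depth, add Lhab-A1, Lhab-A3 and the Lhab-A2 reads with supported LimD placement, divide by total bacterial reads, and multiply by 100. Publish that as your genus percentage, with the remaining Lhab-A2 and Lhab-A4 on their own Comamonadaceae rows.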